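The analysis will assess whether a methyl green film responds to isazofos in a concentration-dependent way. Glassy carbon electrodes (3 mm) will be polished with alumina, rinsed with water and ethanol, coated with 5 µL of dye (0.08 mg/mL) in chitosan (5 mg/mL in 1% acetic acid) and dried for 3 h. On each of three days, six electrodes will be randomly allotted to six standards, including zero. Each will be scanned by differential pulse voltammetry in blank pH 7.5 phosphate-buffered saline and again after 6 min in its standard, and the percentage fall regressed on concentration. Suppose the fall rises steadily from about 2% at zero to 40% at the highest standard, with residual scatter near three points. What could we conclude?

I'll start by following the dye, since its current is what gets measured. Each electrode receives 0.4 µg, and some will dry at the rim or sit too far from the carbon to react. That varies between films, but comparing each electrode with its own first scan largely cancels it, and random allocation keeps the remainder from tracking concentration.

Once immersed, the dye could leach out, turn into its colourless carbinol form or be consumed by the first scan. Any of these would lower the second peak without pesticide. To explain the trend, though, they would have to remove tens of percent and do so preferentially in the stronger standards. The zero standard undergoes the same scans and six-minute soak, and loses only about 2%. Each film also meets just one standard, so losses cannot accumulate along the concentration series. I can dismiss this as the cause of a 40% fall.

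Next I follow the isazofos. Some could stick to the vessel or hydrolyse, although hydrolysis should be negligible over minutes at pH 7.5. Such losses would weaken the response, and would not create it. If the standards come from an organic stock, solvent travels with the pesticide and should be equal throughout, but nothing here suggests a solvent gradient large enough to strip over a third of the signal.

That leaves a steady rise of about 38 percentage points against scatter of three, across independently prepared films on three days. I would conclude that the film responds to isazofos in a concentration-dependent way over the tested range in this buffer. Selectivity, the molecular mechanism and performance in real water are separate questions, but the experiment supports the claim it set out to test.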